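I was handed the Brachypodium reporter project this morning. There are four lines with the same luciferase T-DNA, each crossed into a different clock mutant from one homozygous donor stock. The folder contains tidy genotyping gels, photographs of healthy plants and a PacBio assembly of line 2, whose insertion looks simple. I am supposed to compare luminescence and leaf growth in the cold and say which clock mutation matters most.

My first impulse is to let line 2 stand for everything, since the flanks are tightly linked. But linkage only preserves whatever each donor plant contributed. If the stock was mixed, line 3 could have a large duplication beside the reporter and still give these gels. Photographs from a warm room tell me little about its effect in the cold.

So I need the founder records and long reads from all four current seed batches, with each locus assembled on its own. I'll also plot depth over the genome-wide median for several hundred kilobases either way, because a long duplication could leave the borders looking fine. About 1 is normal, while 1.5 or 2 suggests a heterozygous or homozygous duplication. Split reads would give me junctions for a PCR to check individuals and cosegregation.

I'll chill some donor plants too and watch for separate classes. The key comparison needs repeating with an independent reporter insertion. I don't know whether this is common in grasses, so for now only line 2 gets a structural description.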